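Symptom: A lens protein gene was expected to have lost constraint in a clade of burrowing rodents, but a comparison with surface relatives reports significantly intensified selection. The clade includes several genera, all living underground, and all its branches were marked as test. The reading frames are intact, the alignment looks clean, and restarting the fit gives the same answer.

Possible cause: RELAX assigns one intensity parameter, K, to all test branches. One lineage can drive it above 1 even while another is significantly relaxed, and restarting cannot reveal that.

Fix: Divide the burrowers at their deepest well-supported splits, avoiding groups with only a few short branches. Test each subclade, internal branches included, against the same explicitly specified surface reference, leaving the remaining burrowers unlabelled. Correct for multiple tests. If the K estimates fall on opposite sides of 1, report them individually and make no clade-wide claim. Treat nonsignificant results as inconclusive.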